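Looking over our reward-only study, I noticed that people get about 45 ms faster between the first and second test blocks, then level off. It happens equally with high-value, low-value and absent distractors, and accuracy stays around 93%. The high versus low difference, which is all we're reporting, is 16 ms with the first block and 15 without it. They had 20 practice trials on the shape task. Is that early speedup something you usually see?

That early speedup is entirely typical. After only 20 practice trials, people are still learning to find the shape and use the response keys, so gaining 45 ms and then leveling off looks like ordinary practice.

It doesn't threaten your result. The improvement is the same in all three distractor conditions, accuracy is steady, and the value effect barely moves when you remove the first block.

Keep that block in and report the analysis as planned, perhaps with a sentence saying that the effect was 15 ms without it. There's no need to lengthen the practice for this comparison.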